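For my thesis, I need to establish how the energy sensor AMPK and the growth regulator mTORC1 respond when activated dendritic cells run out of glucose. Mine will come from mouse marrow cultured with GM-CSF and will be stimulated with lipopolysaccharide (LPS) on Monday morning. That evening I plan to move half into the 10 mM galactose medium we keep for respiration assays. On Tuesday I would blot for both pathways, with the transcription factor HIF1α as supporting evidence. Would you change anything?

I would change Monday evening's medium. Your kind of dendritic cell, once activated with LPS, slows glycolysis in galactose but keeps mTORC1 on and AMPK off. Reducing glucose itself reverses both states. HIF1α fails to accumulate under either treatment, so its absence cannot vouch for mTORC1 inhibition.

Supplement glucose-free RPMI with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Make portions with glucose as the only sugar, for example at 10, 4, 2, 1, 0.25 and 0 mM. Make one more with 10 mM glucose and 20 nM rapamycin, which will show you the baseline with mTORC1 off.

Stimulate with 100 ng/ml LPS for 8 hours, wash well, and leave the cells in these media for 20 hours. On Tuesday, make sure the deprived cells are alive. Then probe phosphorylated S6K and S6 for mTORC1, and phosphorylated acetyl-CoA carboxylase for AMPK. Expect the first two to fall and the third to rise, and let your own blot locate the threshold. Build the thesis figure on that glucose series.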